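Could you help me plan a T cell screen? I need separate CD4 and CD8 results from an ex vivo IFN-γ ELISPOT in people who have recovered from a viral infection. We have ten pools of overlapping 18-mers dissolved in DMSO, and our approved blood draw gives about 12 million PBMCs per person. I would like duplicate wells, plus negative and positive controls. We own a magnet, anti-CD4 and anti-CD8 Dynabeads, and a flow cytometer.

Run one anti-CD8 separation on the entire sample and assay both products. CD8 cells left on their beads need no added antigen-presenting cells and yield about the same counts as CD4-depleted PBMCs. You will get the 24 wells per subset that you need, whereas depleting two halves would give 12.

1. Suspend the 12 million PBMCs in 2 ml of PBS containing 2% serum.
2. Add washed anti-CD8 beads at five to ten per expected CD8 cell, and rock at 4°C for 20 minutes. Do not substitute anti-CD4 beads, because captured CD4 cells may give only a third of their usual spots.
3. Collect the unbound cells on the magnet, clear them a second time, and pellet them. These supply the CD4 assay.
4. Wash the captured cells twice, leaving the beads on. These supply the CD8 assay.
5. Bring each fraction to 2.4 ml in culture medium, which is 1 ml per 5 million starting cells, and dispense 100 µl per well. There is no spare volume.
6. Add each peptide to a final 3.3 µg/ml for CD8 and 0.33 µg/ml for CD4, matching the DMSO in the negative controls. A shared low dose can erase CD8 responses to 18-mers, while a shared high dose may reduce CD4 counts about threefold.
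7. Develop after 24 hours and report spots per 500,000 starting PBMCs.

The supporting evidence is from a single laboratory and is especially slight for the CD4 losses, so pilot this in a few known responders. Confirm over 95% CD8 depletion on your cytometer, titrate peptide in both fractions, and compare captured CD8 cells with CD4-depleted PBMCs from equal starting numbers. Include a pool of common viral CD8 epitopes, although some donors will not recognize it. Treat borderline results cautiously, because sensitivity near the detection limit is unsettled.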